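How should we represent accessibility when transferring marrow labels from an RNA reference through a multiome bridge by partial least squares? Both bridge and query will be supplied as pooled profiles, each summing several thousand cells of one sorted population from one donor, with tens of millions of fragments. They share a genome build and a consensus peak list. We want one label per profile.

With so many narrow features, I first ask whether each sample has enough counts to fill them. If it doesn't, chance zeros can obscure its identity. This is the likely reason that single marrow cells can be labelled better from gene activity scores than from peaks.

Your profiles, however, are deep on both sides of the transfer. An open peak will typically hold many fragments, so there is little missed detection for gene-level pooling to repair.

Go ahead with the consensus peaks. Normalize bridge and query alike, tune the number of components by cross-validation, and give each profile its highest-scoring label.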